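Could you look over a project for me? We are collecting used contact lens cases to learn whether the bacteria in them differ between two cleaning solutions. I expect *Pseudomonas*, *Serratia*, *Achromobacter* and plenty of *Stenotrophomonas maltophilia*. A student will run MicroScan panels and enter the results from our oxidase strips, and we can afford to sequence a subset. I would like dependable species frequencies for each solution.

Put your first effort into checking the strips on *S. maltophilia* itself. Its oxidase reading can depend on the product, even when routine controls look perfect. Because that reading is part of the biotype, a positive can move an isolate into another non-fermenter's column in your table without a single faulty well.

1. Buy a second oxidase product from a different maker, and obtain ten or more confirmed *S. maltophilia* unrelated to your lens cases. A lone reference strain could hide the difference.
2. Run both products on these, *P. aeruginosa* and *E. coli*. Take each pair of tests from one overnight blood agar plate, and observe each maker's reading time.
3. Adopt the product that gives negatives for *S. maltophilia* and a clear positive control. Save an isolate on which they differ, if you find one, to test future lots.
4. Tell your student in advance that the better-verified product governs the entry. Both readings should be logged, and neither sequencing nor the expected species should influence them.
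5. If the strips give unexpected positives and you cannot replace them, check every strip positive with the other product, in both cleaning groups. A second strip is no independent check. Accept positives shared by both products, since truly positive strains exist.
6. When sequencing contradicts a non-fermenter identification, use the second product before spending another panel. Recalculate with that reading and the original wells. If the sequenced species appears with at least 85% probability, oxidase was the likely source of error.
7. Publish the products, lots and accuracy in the sequenced subset before and after retesting, counting oxidase errors apart from panel errors.

This plan is a precaution based on sparse evidence and has not been validated. The reason products differ is unsettled, and the effect is not established for your other species. Your paired readings will show how often it arises on your bench.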